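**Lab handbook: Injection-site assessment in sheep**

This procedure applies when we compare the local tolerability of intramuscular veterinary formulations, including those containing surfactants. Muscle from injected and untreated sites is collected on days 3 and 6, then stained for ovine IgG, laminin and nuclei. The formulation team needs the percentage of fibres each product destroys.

1. Score normally sized and shaped IgG-positive fibres with peripheral nuclei and no adjacent infiltrate as leaky, because antibody can enter without the fibre dying.
2. Score positive fibres surrounded or invaded by cells as necrotic. Report 100 × necrotic / all fibres, since counting every positive could unfairly penalise membrane-active products.
3. Check leaky regions on day 6, because evidence for recovery is scant and comes from mice. Full-sized fibres with peripheral nuclei favour survival, whereas small, centrally nucleated ones that stain for embryonic myosin mean replacement.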